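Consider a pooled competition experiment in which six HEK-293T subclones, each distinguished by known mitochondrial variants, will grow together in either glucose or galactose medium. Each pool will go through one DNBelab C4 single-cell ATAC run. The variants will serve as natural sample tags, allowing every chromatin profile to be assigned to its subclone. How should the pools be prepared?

**1. Why does the usual choice, copying the 10x formaldehyde fixation, fall short?**

On C4, it leaves just 10–20% or so of HEK-293T fragments mitochondrial, limiting the reads available to identify each cell.

**2. What should replace it, and what changes?**

Cold absolute methanol lifts that proportion to about 60–70%. Enrichment at transcription start sites rises too.

**3. What is done at the bench?**

Give each pool 10 minutes on ice in 1 mL of precooled absolute methanol. Rinse with cold PBS, permeabilize in 0.1% NP-40 buffer, wash, and begin the C4 library preparation.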